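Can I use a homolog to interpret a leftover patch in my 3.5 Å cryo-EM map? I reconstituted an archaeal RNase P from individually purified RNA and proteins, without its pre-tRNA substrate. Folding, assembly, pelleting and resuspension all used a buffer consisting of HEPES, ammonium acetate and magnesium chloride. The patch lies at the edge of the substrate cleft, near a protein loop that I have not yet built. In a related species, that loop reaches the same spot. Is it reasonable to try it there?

Yes, try the loop. Borrowing from a homolog can mislead when a complex has been assembled with concentrated nucleotide, because some may stay in an empty RNA-binding site after pelleting and dilution. In that case you would fit the nucleotide first. Your cleft is empty, but you used purified components and supplied no free nucleotide from folding onward, so there is no such reagent to carry through.

Align the two proteins and confirm that the loop is conserved, since flexible segments often diverge more than cores. Superpose the homolog on the ordered core, and check that your missing residues can span the distance. Then inspect a less sharpened map for connections to the built chain.

If you can trace the backbone, build outward from the known residues, refine against one half-map and validate against the other. Assign side chains only where the density supports them. As with any small feature, check whether magnesium or a buffer component explains it better. If there is no convincing connection or fit, leave the patch unmodeled and mention the loop as a possibility.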